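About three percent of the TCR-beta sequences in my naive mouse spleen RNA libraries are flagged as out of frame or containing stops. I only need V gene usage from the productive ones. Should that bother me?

No, about three percent is normal for TCR-beta RNA libraries from mouse spleen. Many T cells carry a failed rearrangement on their other allele, and nonsense-mediated decay removes most, but not all, of those transcripts. Genomic DNA libraries give a much higher fraction because that filtering doesn't apply.

Keep the in-frame, stop-free sequences, exclude pseudogene V assignments, and recalculate frequencies using the productive total. For a naive repertoire, I would count each unique nucleotide clonotype once, which limits the influence of transcript abundance and PCR amplification. Weight by UMIs instead if you want something closer to the share of cells using each V gene.

Report usage at the gene level and handle ambiguous calls the same way in every sample, since short reads may not separate close relatives in the TRBV12 and TRBV13 families. There is no need to remake or resequence anything.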